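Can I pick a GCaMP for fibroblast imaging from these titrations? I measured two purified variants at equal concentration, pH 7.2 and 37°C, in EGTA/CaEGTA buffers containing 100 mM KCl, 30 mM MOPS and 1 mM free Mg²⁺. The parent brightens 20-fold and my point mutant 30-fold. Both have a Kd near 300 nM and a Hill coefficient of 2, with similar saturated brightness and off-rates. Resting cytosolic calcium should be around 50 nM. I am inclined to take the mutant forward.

Yes, take the mutant forward.

Rankings like this can mislead when the buffer lacks magnesium. At millimolar levels, that ion can raise a GCaMP's calcium-free fluorescence severalfold without affecting the saturated signal, and a single substitution can change how much. Your buffers already contain 1 mM free Mg²⁺, close to the cytosolic level. Its effect is included in your fold changes and binding constants, so you can use them as they stand.

1. Estimate activation at rest with θ = cⁿ/(Kdⁿ + cⁿ), where c is resting calcium and n is the Hill coefficient. For both proteins, this is 50²/(300² + 50²), or about 0.027.

2. Convert each fold change R into the largest response available from rest: maximum ΔF/F₀ = R/[1 + (R − 1)θ] − 1. That gives about 12 for the parent and 16 for the mutant.

3. Compare the two as a ratio. The predicted advantage is about 1.3-fold, which deserves more trust than either absolute value. Responses in cells can be half of R − 1 or less.

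4. Check your assumption about resting calcium. At 100 nM, θ becomes 0.1 and the predictions fall to about 5.9 and 6.7. The mutant still leads, although by less.

5. Look for a cost in brightness or speed. A wider range sometimes comes with a dimmer sensor, but your saturated signals and off-rates are similar, so neither changes the choice.

6. Image the mutant beside its parent in your fibroblasts, using ionomycin and the physiological stimulus you plan to study. Watch for flat peaks or non-exponential decays, which can mean that saturation is distorting the comparison.

That final comparison is ordinary validation, since the size of a gain can vary between cell types. You do not need to repeat the titrations before starting it.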